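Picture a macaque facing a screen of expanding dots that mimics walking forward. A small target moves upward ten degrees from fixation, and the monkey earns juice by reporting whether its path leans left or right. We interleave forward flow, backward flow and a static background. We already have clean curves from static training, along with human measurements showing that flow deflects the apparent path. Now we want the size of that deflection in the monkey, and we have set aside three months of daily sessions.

Pay the monkey according to your running estimate of what it sees. If juice follows the physical path, the animal can learn to cancel the deflection within weeks. Could we just flip a coin on ambiguous trials? Unfortunately, the remaining errors still pile up on one side, so cancelling still pays.

Instead, fit all three backgrounds together:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is path angle, Φ the cumulative normal, λ the lapse rate and S_c the noise for background c. D is a decision bias common to all backgrounds. P_c is the perceptual shift, which we pin at zero for static dots.

Begin with boundaries at the means of Gaussian priors drawn from the human data, and later from the monkey's previous sessions. Once every condition has appeared, update after each trial. Reward "right" above the posterior mean of P_c and "left" below it. Leave D out, because a mere side preference should cost juice.

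Evidence from real animals is thin, so first confirm that your code recovers known shifts from simulated learners.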